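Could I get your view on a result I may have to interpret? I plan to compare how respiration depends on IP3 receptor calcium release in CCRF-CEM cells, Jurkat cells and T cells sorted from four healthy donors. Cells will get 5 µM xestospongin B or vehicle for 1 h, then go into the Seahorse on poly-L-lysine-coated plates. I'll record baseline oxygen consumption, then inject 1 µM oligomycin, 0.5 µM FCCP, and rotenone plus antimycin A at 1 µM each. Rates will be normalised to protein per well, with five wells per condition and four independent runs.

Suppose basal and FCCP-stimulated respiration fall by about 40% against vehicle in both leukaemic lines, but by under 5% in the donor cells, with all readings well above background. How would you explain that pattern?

Let's start with what xestospongin B should do. IP3 receptors feed calcium to mitochondria, where it stimulates the dehydrogenases that supply NADH. If we cut that supply, basal and uncoupled respiration can both fall. The drop under FCCP matters because lower ATP demand alone would not readily explain it.

Could the drug simply have missed its target in the donor cells? We would need almost no block there alongside substantial block in two related lymphoid lines. The compound is membrane-permeant, an hour is ample for such small cells, and it acts across receptor isoforms. Differences in efflux or competing IP3 could shift potency, but are unlikely to turn 40% into under 5%. A stimulated calcium-release measurement would confirm the block.

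Next we look at the handling. Poly-L-lysine can trigger some signalling in T cells, and sorting with anti-CD3 can too, so we might be creating the calcium dependence we measure. But the coating is shared by all groups, and the donor cells, which get both the coating and the sort, are the insensitive ones. Adhesion would have to drive a large, sustained share of respiration in both lines alone. A modest contribution is more plausible.

Finally, we are comparing dividing cells with resting ones. Resting T cells need little ATP or biosynthesis, so they can plausibly manage with little calcium stimulation of their mitochondria. That could account for much of the difference, although it leaves the measured contrast intact.

We would therefore read the pattern as showing that both leukaemic lines rely on ongoing IP3 receptor calcium release to sustain mitochondrial substrate oxidation, while resting donor T cells largely do not. To attribute that dependence to malignancy itself, we would add donor T cells activated through CD3 and CD28.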